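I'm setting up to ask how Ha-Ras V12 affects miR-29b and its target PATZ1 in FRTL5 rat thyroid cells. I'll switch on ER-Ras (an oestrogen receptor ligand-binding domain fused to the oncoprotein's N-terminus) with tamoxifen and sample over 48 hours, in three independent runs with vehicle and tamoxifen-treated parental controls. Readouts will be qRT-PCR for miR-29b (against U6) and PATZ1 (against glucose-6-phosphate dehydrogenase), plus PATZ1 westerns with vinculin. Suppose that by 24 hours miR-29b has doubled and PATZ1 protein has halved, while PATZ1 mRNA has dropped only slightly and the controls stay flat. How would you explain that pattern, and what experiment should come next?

Let's start with the switch. Oestrogen receptor fusions were developed largely on nuclear proteins such as Myc, and they rely on the partner being restrained without ligand and functional with it. Ras has a further requirement, because its C-terminus must be lipidated to reach membranes. Here the receptor domain sits at the N-terminus, leaving that tail free. To mislead us, the fusion would have to create a tamoxifen-dependent effect on miR-29b and PATZ1 that ordinary Ras V12 lacks. Altered signal strength or timing is plausible, but a new activity is much less so. The flat parental controls exclude tamoxifen alone, and the vehicle controls show that the change needs induction.

Now we draw Ras raising miR-29b, and miR-29b binding the PATZ1 3′UTR. Animal microRNAs both inhibit translation and promote mRNA decay, so protein can fall further than message. Halving the protein within 24 hours requires reasonably quick turnover or dilution by growth, which is credible for a transcription factor in dividing cells.

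The serious alternative is that Ras raises miR-29b while separately speeding PATZ1 degradation or reducing its translation. That could produce the same pattern, so the time course alone can't establish mediation. Still, PATZ1 is a miR-29b target, and a rise in the microRNA preceding the protein's fall would favour the simpler account.

Our best reading is that Ras induces miR-29b, which lowers PATZ1 mainly through translational repression, with a little mRNA decay. Next we should transfect a miR-29b inhibitor or control oligonucleotide, add tamoxifen or vehicle, and measure PATZ1 protein and mRNA at 24 hours, using phospho-ERK to confirm equal Ras activation. We expect the inhibitor to blunt the Ras-induced fall in protein. A rat PATZ1 3′UTR reporter with intact or mutated seed sites would then test direct binding. If effective inhibition gives no rescue, we would turn to a cycloheximide chase to test protein stability.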